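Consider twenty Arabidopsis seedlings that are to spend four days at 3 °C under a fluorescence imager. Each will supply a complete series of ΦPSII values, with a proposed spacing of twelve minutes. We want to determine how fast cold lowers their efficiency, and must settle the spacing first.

ΦPSII = (Fm′ − F′)/Fm′, and obtaining Fm′ takes a saturating pulse. Each value therefore reflects cold plus any effect of earlier measurements. That effect is reportedly substantial inhibition in chilled Arabidopsis sampled faster than hourly, though the evidence is preliminary.

One series cannot separate these contributions. Matched seedlings, chilled and lit simultaneously without daytime pulses or darkening, can: differences in predawn Fv/Fm, final ΦPSII and growth estimate the schedule's cost.

Hence begin hourly with both groups. If measured seedlings suffer, try longer spacing and retest. Accept twelve minutes only if it shows no cost.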